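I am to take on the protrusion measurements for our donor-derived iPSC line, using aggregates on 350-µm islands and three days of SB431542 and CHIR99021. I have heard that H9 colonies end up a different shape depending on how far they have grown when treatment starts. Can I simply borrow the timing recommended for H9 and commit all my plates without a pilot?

Inducing before the islands fill is my best bet, but the effect is established for H9, so my line needs a check. Full H9 islands mostly make domes while usually keeping their SOX2 center and T edge, so staining won't settle this.

I'll seed one suspension to reach roughly 50%, 70%, 90% and full coverage, induce everything together, and look for local rises above flat bases in day-three confocal side views. The remaining plates can wait until then, and I'll start them at the highest coverage that protrudes reliably.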